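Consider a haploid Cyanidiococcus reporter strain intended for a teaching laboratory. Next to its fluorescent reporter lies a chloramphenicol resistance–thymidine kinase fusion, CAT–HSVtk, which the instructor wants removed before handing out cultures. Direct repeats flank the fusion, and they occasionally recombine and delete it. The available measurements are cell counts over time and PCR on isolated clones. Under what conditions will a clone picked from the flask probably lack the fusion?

Let f be the small starting fraction of recombinants. Let r and m be the net growth rates of recombinants and marker-bearing cells under treatment. During exponential growth, their numbers are proportional to f × exp(rt) and (1 − f) × exp(mt). The odds of picking a recombinant are therefore:

odds = [f / (1 − f)] × exp[(r − m)t].

Enrichment thus depends on r − m. Ganciclovir, the obvious choice given its effectiveness in Galdieria, leaves m close to r in Cyanidiococcus. The flask fills while the odds are still poor.

We need a drug that makes m negative while r stays positive. HSVtk converts 5-fluoro-2′-deoxyuridine into a lethal thymidylate synthase inhibitor, which meets that requirement. Add it at 10 µg/mL to acidic medium lacking chloramphenicol.

The total count should then fall before it rises. Expect most cells to die by day 7, and wait until about day 21 for recombinants. These values come from one background, so check twofold doses against wild-type and untreated controls.

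Kinase mutants would be enriched too. Accept clones only after flanking and cassette-specific PCR confirm excision and chloramphenicol sensitivity returns.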